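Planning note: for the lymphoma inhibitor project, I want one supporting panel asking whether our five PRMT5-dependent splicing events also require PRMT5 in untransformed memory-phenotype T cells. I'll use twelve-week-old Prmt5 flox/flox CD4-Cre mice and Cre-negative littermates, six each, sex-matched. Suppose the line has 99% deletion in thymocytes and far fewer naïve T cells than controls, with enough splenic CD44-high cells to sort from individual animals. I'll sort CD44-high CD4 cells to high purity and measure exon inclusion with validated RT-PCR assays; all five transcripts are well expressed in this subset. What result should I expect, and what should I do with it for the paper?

The natural expectation is that all five events will shift as they do in inhibited lymphoma cells, and that any unchanged event is PRMT5-independent in normal T cells. That requires the assays to work, the sort to be clean, and the sorted cells to lack PRMT5. Your validated assays, good expression and sort purity cover the first two. The third rests on a measurement made in thymocytes.

Between the thymus and your sort lies strong selection. T cells need PRMT5 to survive and proliferate normally, as your depleted naïve pool suggests. In a lymphopenic mouse, the rare cells that escaped deletion can expand extensively, and that expansion itself makes them CD44-high. By twelve weeks, the undeleted 1% could have supplied much or most of the population you intend to collect. Having enough cells to sort is therefore no reassurance, and six mice would simply reproduce the same selection six times.

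You could then see normal exon inclusion because the cells contain normal PRMT5, and wrongly suggest that your inhibitor's splicing effects are selective for lymphoma. Genotyping the sorted cells would expose this, but would not rescue the panel. Even a positive result would compare cells that expanded under lymphopenia with ordinary memory-phenotype cells.

I would expect weak, variable or absent shifts, with a high risk that they reflect escapee cells, and I would not build the panel on these mice. Instead, sort CD44-high CD4 cells from the Cre-negative animals and split each sample between your inhibitor and vehicle for a few days in supportive culture. Confirm that symmetric dimethylarginine falls comparably to that in your lymphoma cells, since resting cells may lose the mark slowly, and harvest before viability declines. Report the outcome as the sensitivity of these five events to acute PRMT5 inhibition in untransformed cells.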